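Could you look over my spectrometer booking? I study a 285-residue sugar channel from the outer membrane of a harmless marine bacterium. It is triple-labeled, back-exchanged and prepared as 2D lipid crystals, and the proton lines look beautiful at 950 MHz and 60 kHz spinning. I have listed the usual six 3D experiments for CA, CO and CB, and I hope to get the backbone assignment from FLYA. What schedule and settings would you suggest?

Extend the booking now to include two more experiments. Even with beautiful lines, that many amides will overlap, and FLYA cannot tell which carbons belong together. Your list might assign just a quarter of the channel. One complete linking pair could get you to about half, after which extra spectra tend to buy little.

Begin with (H)CANH and briefly test the longer transfers. If the signal is sufficient, add 4D (H)COCANH and (H)(CO)CACONH, considering nonuniform sampling. You could instead take 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which connect residues through nitrogen. Neither option is proven more efficient. Keep all six original experiments.

Define everything in the FLYA library. Use ten runs, a population of 50, 15,000 iterations, and tolerances of 0.07 ppm for protons and 0.4 ppm otherwise. Accept shifts agreeing in at least eight runs, counting only stretches of two or more residues with at least two assigned backbone atoms each.

My estimates have a narrow basis, so rerun with fewer peak lists to locate your own plateau. Then confirm and extend the stretches by hand.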